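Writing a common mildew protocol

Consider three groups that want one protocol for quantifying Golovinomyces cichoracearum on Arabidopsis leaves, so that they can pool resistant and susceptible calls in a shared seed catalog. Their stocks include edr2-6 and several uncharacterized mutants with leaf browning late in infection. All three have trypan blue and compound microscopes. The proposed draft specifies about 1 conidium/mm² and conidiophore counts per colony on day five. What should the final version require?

Require a heavy inoculation, scored per leaf area on day seven, before any line with late lesions is cataloged as susceptible. The draft alone could misfile edr2-6. Sparse colonies grow about as well on this mutant as on wild type through day five, whereas a week after heavy inoculation its conidiophore density is roughly 80 percent lower.

The added section should contain these instructions.

1. Grow the mutant and its wild type for three weeks, and inoculate them together with about 100 conidia/mm².
2. Measure the deposited dose on agar-coated coverslips set among the plants.
3. Collect leaves seven days later and stain them with trypan blue.
4. Take at least ten leaves per genotype, and count mature conidiophores in five randomly placed 0.16 mm² fields on each. Accept necrotic and empty fields like any others, because rejecting them skews the estimate.
5. Divide each leaf's total by the 0.8 mm² examined. Area must be the unit because crowded colonies have no separate outlines.

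Is this certain to work for every stock? It can be relied on for edr2-6 with this fungus. Its advantage is not established for other mutants or genetic backgrounds, where the dose and day are simply the first conditions to try. The protocol should therefore have users test each new mutant in both assays at once, from a single batch of plants and spores, and calculate the mutant-to-wild-type conidiophore ratio for each. A clearly smaller ratio in the heavy, late assay shows that it is detecting resistance the draft assay overlooks.

The groups should retain their sparse, early procedure for questions about penetration and young colonies, and make the day-seven density a required catalog entry for every line that browns late.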